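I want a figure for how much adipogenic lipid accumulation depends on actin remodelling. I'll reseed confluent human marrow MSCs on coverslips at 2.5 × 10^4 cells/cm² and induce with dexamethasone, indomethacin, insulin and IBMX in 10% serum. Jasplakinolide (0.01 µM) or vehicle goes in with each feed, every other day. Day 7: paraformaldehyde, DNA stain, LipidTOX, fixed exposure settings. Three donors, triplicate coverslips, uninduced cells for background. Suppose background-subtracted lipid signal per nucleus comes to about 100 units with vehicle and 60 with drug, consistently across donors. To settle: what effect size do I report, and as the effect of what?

If I picture one of these cells, it lands at a fairly crowded density, spreads, and then meets a cocktail that pushes it out of the cell cycle. Over several days it dismantles stress fibres, rounds up and begins storing lipid. Jasplakinolide enters and binds its actin filaments, and with tight binding and fresh drug every other day, it is probably exposed throughout that transition.

Could the drug simply change how many cells there are? Dividing by nuclei removes the direct effect of cell number, leaving an indirect one through crowding, which favours adipogenesis. But human marrow MSCs at this density in induction medium divide little, so there is little proliferation to block. Explaining a 40% drop would probably require a large density difference or considerable cell loss, which seems unlikely at 10 nM. Failed cytokinesis could inflate the denominator, but at unchanged lipid per cell, about two thirds of cells would have to become binucleate. That is implausible in a mostly arrested culture, and the DNA images will show both density and binucleation.

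I also need to ask how completely the cell's actin is restrained. Ten nanomolar is a mild dose, around the drug's binding affinity, so filaments should still turn over to some extent. The remaining 60 units therefore cannot be called independent of actin. The cell also experiences the drug during both commitment and droplet filling, and at day 7 it is still differentiating, so a lower signal could reflect fewer cells committing, less lipid in each, or a delay.

I would report a 40% reduction in background-subtracted LipidTOX signal per nucleus at day 7, a treated-to-vehicle ratio of 0.60, with an interval from the three donor ratios. It is the effect of continuous 10 nM jasplakinolide during induction, reasonably attributed to actin stabilisation. It supports a role for actin remodelling at that degree of interference, without measuring the total share of lipid accumulation that depends on it.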